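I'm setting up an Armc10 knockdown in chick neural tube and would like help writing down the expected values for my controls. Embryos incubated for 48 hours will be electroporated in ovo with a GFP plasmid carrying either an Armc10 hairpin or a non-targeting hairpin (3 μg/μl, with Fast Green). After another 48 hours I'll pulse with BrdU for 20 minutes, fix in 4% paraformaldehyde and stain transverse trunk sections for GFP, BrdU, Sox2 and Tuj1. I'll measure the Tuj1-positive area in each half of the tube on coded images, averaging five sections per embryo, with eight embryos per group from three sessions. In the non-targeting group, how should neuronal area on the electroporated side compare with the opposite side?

The plasmid starts in the lumen at about stage HH11 to 13 and enters a mosaic of progenitors on the anode side. Leftover DNA and Fast Green disperse, while transfected cells divide, dilute the plasmid or differentiate and move into the mantle zone. Tuj1 labels those neurons whether or not they retain GFP, so dilution doesn't subtract from your area. A few cells leave as neural crest, but they do so from both halves.

The first real risk is that the pulses or heavy hairpin expression kill progenitors or disturb differentiation on one side. That can happen with excessive current or DNA, but 3 μg/μl is within the usual working range, and well-conducted electroporation generally leaves the tube symmetrical after two days. A substantial neuronal deficit would need enough injury that you would probably also see a shrunken or disorganized Sox2 domain. Your non-targeting group measures exactly this contribution.

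The remaining steps treat both halves alike. Twenty minutes of BrdU is too short to alter neuron numbers, and fixation and DNA denaturation affect the whole section. Oblique cutting can favour one half, particularly near limb-level motor columns, but it should have no consistent direction across embryos. Keep the ganglia and roots outside your outlines and use one threshold for both sides.

Write down an expected electroporated to contralateral Tuj1 area ratio of about 1.0, with individual embryos roughly between 0.9 and 1.1 and no consistent difference between sides. Compare the Armc10 ratios with the measured ratios from this control group.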